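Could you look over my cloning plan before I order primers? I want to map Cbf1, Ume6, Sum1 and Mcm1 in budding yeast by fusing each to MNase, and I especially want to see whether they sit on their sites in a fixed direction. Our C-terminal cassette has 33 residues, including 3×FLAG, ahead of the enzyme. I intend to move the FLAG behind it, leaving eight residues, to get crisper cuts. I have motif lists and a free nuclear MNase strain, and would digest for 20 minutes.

Leave the FLAG where it is, because it provides most of your reach. If a factor ends in a floppy tail, removing 25 residues will probably change little. If a folded domain holds its end away from DNA, you could lose all signal. That explanation is unproven and 33 is only a working length, so test eight if you like, but always beside the long version of the same factor.

Spend your primers on termini instead. Look at each protein's domains and tag the end closest to bound DNA. Where both flanks get cut, try the other end. Cbf1 and Mcm1 bind as homodimers, so they may stay symmetric either way.

Next, move your main sample to about 30 seconds after calcium. Poor-motif peaks at 20 minutes could be stray cuts near real sites, which your free MNase strain would not rule out. Confirm those by another technique.

Finally, normalize both libraries equally, subtract the control and verify enrichment at known targets. Then compare flanks at strand-aligned motifs with p < 0.001. Cutting on one side indicates a fixed direction.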